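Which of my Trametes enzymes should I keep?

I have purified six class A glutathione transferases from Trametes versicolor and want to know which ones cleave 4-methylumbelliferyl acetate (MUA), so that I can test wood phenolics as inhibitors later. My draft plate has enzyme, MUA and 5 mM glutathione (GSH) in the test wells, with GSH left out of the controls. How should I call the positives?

It is tempting to subtract those controls from the test wells, but that can discard useful enzymes. Fungal class A isoforms can cleave MUA slowly on their own. GSH accelerates some and makes others undetectable, probably because the binding sites overlap, although that is inferred only from kinetics.

Treat the conditions as two assays. Use 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, with and without 5 mM GSH. Each needs its own enzyme-free blank, since GSH also cleaves MUA. Read every minute for an hour (excitation 355 nm, emission 460 nm). Keep any isoform whose initial slope clearly beats its matching blank in either assay.

Without GSH, expect only a few to a few tens of micromolar product, so don't dilute to nanomolar enzyme. Confirm that product exceeds enzyme concentration, and check a mock purification for host esterase.

Then test your phenolics without GSH, checking for quenching against product standards. Isoforms that GSH suppresses are good candidates for this work.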